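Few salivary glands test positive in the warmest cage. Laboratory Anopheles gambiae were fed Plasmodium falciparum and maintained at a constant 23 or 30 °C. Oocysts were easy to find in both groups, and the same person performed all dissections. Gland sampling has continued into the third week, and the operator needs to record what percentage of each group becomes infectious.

Oocysts do not guarantee sporozoites. Almost all established infections reach the glands in moderate warmth, but success falls steeply beyond 28 °C, so scarce positives at 30 °C are expected even with flawless dissection.

Plot gland prevalence by day for each cage, and keep sampling while it rises. Once it is flat, record that level as the infectious percentage. Divide it by oocyst prevalence and report the result separately as that temperature's conversion probability. A low plateau reflects failed infections, which waiting will not recover. Substituting oocyst prevalence could inflate the warm cage's result severalfold.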